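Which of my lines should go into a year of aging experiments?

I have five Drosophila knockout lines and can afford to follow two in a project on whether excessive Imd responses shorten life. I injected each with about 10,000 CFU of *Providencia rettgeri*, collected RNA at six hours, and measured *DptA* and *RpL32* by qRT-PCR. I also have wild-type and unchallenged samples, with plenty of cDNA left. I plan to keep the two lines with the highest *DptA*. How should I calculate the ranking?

**Best answer:** Run *Attacin D* (*AttD*) on the leftover cDNA before dropping any line. Six hours into an infection this strong, flies lacking an Imd inhibitor such as Pirk or Pickle can have ordinary Diptericin levels. Your ranking could discard exactly the lines you want. Diptericins may already be at their maximum, although that explanation is unproven. *AttD* depends on Imd alone here and can still climb above wild type.

1. Measure *AttD* and *RpL32* in every sample. Keep *DptA* as evidence of induction, without requiring it to agree.
2. Calculate ΔCt = Ct(*AttD*) − Ct(*RpL32*). Subtract the mean ΔCt of infected wild type to obtain ΔΔCt, and report 2^(−ΔΔCt). Put the unchallenged samples on that scale too.
3. Shortlist lines whose infected values reproducibly exceed one.
4. For a mechanistic hint, add *Defensin*. A rise in both transcripts fits loss of a general brake on the pathway. A rise in *AttD* alone suggests loss of a repressor of transcription driven by Relish alone. *Defensin* also receives Toll input in this infection, which can conceal that second kind of defect, so do not reject a line for having normal *Defensin*.
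5. Confirm your finalists by rescue or over a deficiency. A background mutation can change the response of a single antimicrobial peptide gene.

The evidence covers few regulators and challenges, and results from other labs are mixed. Check it by infecting a *pirk* mutant alongside wild type. If a transcript shows no excess there, do not eliminate lines with it. Try another transcript or a lower dose.

If the aging project uses a different challenge, choose the marker again, because pathway dependence changes with the stimulus. Look for induction that vanishes in *Relish* mutants and survives in *spätzle* mutants.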